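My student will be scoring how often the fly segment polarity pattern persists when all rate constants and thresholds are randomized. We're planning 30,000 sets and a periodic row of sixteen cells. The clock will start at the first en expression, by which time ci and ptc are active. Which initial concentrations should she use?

Part of your network is running before the clock starts. Omit that history and the model opens with an artificial lurch, which can be enough to tip a bistable switch the wrong way. If she seeds stripes on an empty background, WG can activate en before the ci product CN is available to repress it. Workable sets will fail, and persistence may look about six times rarer than it otherwise would, depending on the model.

She should give the already active regulators their steady-state levels, calculated individually for all 30,000 sets. With EN and HH at zero in a single cell, she can set the derivatives of ci, CI, CN, ptc and PTC to zero and apply a root finder, trying several guesses. The answers belong in every cell outside the en stripes, including wg cells. In each group of four, one cell then gets wg and WG at 1, and the cell behind it gets en and EN at 1. All other values stay at zero.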